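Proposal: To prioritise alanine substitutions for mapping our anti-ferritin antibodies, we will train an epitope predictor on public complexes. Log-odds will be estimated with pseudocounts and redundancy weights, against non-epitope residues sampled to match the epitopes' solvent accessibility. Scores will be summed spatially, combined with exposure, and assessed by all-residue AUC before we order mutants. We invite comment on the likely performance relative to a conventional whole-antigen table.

Review: The sampling step makes cases and controls alike in a property that will still separate them at assessment. Matching erases the predictive value of the matched property, along with much of whatever travels with it. The resulting score may be easier to interpret and yet worse at ranking an unmatched population.

Accessibility travels with amino acid composition. Matching on it will largely remove the core from the background, and with it the surface-versus-core contrast on which summed log-odds mostly rely. I therefore expect a lower AUC than the conventional table gives. Simply excluding buried residues causes a loss that a separate exposure term does not wholly reverse, and I see no reason for matching to escape this. The authors might conclude that propensities are too poor to guide their mapping.

Please drop the matching and retain buried residues. Within each homology-split training fold, treat residues within 4 Å of antibody as epitope and every other antigen residue as background. Tune the radius, for which about 22 Å is a sensible expectation, and add exposure afterwards. A matched table should replace the complete one only if it scores better on identical folds, paired by family.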